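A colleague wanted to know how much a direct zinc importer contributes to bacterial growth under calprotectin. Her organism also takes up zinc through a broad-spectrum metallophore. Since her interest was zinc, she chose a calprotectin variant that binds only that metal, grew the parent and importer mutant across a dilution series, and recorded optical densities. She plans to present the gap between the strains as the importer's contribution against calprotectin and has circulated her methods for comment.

Repeat the series with wild-type calprotectin and base the claim on that. The variant leaves manganese and iron available, and these seem to obstruct zinc delivery by the metallophore, although that mechanism is inferred. Cells may then lean on the direct importer, so its mutant can lag even where native protein would reveal no defect. At each dose, divide blank-corrected density by the same strain's untreated density to obtain R, then report 1 − R(mutant)/R(parent). Keep the existing data, labeled as the importer's contribution when other metals remain available.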